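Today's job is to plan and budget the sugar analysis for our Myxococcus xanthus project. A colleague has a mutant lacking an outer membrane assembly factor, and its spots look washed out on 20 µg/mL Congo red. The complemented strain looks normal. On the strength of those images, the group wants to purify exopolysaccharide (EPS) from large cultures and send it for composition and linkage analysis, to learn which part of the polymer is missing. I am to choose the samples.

I recommend holding the order until we have measured survival on Congo red and checked EPS with two other stains. The whole purchase assumes an EPS defect, yet an outer membrane mutant may simply grow badly at this dye concentration and leave little to color. Adding the gene back would cure that too. We could spend weeks analyzing normal polymer.

First I will obtain a known EPS-deficient strain and spot it with our parent, mutant and complement on paired plates, with and without dye. After five days at 33°C, I will give growth and color separate scores.

I cannot stop there, as a thick inoculum can cover up heavy losses. The key numbers will come from tenfold dilutions on 1.5% agar, with and without 20 µg/mL Congo red, in three replicates. Each strain's plating efficiency is its CFU/mL on dye divided by its CFU/mL off dye. Dividing the parental value by the mutant value tells me how many times more sensitive the mutant is.

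That same week I will pour 0.5% agar with either 50 µg/mL calcofluor white or 20 µg/mL trypan blue. I will trust those plates only if the strains grow about equally and the deficient control barely stains. If either dye slows growth, I will cut its concentration.

If the mutant is sensitive, I will compare its antibiotic susceptibility with the parent's. Greater inhibition by bulky or hydrophobic vancomycin and rifampin, with no change for small ampicillin, would support a permeability defect. A single probe could mislead me.

Weak staining with both dyes at matched growth would justify sending all three strains for analysis, even if sensitivity is present too. Low survival with normal staining would mean Congo red sensitivity and no detectable EPS defect, and I would redirect the budget toward the envelope. Plates could still miss a subtle polymer change. The evidence for this effect is too limited to predict our outcome, so I will wait for the counts and stains.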